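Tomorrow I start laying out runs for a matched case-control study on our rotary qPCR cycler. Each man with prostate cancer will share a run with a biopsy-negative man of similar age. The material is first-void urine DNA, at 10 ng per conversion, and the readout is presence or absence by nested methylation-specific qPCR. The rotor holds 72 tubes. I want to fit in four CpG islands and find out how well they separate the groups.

Four detection tubes per man would be the economical layout, but it assumes that one assay speaks for a whole island. In low-input urine DNA, assays on different regions and strands often detect different patients. Neither a rotor nor age matching changes what is in the DNA.

So I need eight assays, with a forward-strand and a reverse-strand design on separate parts of each island and outer primers under 200 bp apart. Either one amplifying will make the island positive, and I will record the stronger signal. A man positive in both still earns only one point for that island.

Against the better assay alone, I expect each island to gain a few to about 25 percentage points of sensitivity. More controls will usually turn positive too, though that loss is usually smaller than the gain. I will set the required number of positive islands from the combined calls to meet our specificity target.

I will load four matched pairs per rotor, using 64 tubes and leaving eight for run controls.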